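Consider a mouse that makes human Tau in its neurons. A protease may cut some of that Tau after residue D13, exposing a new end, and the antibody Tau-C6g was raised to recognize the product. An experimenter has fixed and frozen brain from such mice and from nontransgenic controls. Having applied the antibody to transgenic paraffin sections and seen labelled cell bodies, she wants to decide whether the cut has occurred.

Start with the sources of colour: observed signal = binding to cleaved Tau + binding to other targets + detection background.

Omitting the primary antibody measures only the third term. Wild-type brain lacks the epitope and so removes the first, yet it still stains with Tau-C6g. The second term could therefore explain everything. Evidence covers just one staining protocol, but any alternative must leave wild-type tissue blank and lose its signal on preadsorption.

To isolate the first term, we need another distinguishing property, and a denaturing western blot supplies size. We also need authentic product, made by treating about 200 ng of recombinant human Tau with 330 ng of active Caspase-6 for one and four hours at 37°C. Undigested Tau tests dependence on cutting, and wild-type lysate exposes other targets. Hence a Tau-sized band absent from both indicates cleavage.

Finally, the first term depends on both the fragment's abundance and its recognition. Tau-C6g can recognize cleaved recombinant Tau while missing its brain-derived counterpart. Zero signal therefore does not imply zero fragment.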